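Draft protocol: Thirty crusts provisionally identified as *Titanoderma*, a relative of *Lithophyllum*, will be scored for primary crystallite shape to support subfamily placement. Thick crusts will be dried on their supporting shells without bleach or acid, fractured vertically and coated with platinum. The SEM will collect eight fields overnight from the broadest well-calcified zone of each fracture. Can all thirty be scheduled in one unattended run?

Etching during cleaning is no concern, since no bleach or acid is used.

The schedule does assume that the easiest region to image speaks for the entire specimen. Where a character changes in appearance between tissues, automation can fill a dataset with consistent but misleading scores.

In *Lithophyllum*, the abundant perithallus can look granular while the hypothallus shows regular rhomboids. If your broadest zone behaves similarly, you would undercount plates and question sound placements. That is only a suspicion for *Titanoderma*, and even the *Lithophyllum* findings vary among labs. Book an attended session first:

1. In sequenced reference specimens, locate the hypothallus, either against the substrate or overgrowing an old conceptacle roof.
2. Image the outermost wall layer between filaments, face-on, in several cells. In *Lithophyllum*, the plates are about 0.3–0.4 µm across.
3. Compare any perithallus, and the epithallial and meristem side walls used in published schemes. Include references from another subfamily, since hypothallial rhomboids may not be unique to yours.
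4. If the hypothallus proves clearest, mark fields there on all thirty crusts, record the tissue for each, and then start the overnight run.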